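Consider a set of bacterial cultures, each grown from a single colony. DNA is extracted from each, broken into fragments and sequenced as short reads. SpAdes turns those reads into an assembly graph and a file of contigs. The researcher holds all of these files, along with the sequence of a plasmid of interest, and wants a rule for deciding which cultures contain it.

The rule follows from the order in which the data arise. Cells yield DNA, DNA yields reads, reads form a graph, and that graph is simplified before it and the contigs are written out.

Whatever simplification deletes is therefore missing from both outputs, and their agreement cannot demonstrate absence. Entire plasmids do vanish during assembly while remaining recoverable from the reads. Cleaning of sequence with unusual coverage may be responsible, though this is unproven. Every apparent negative must consequently be tested upstream, in the reads.

First, a read may come from sequence that the plasmid shares with the rest of the genome. Map trimmed reads to the plasmid and the culture's assembly simultaneously so that this ambiguity is visible.

Second, a resident plasmid contributes fragments along its whole length. If C of its L bases are covered, breadth B = C/L should approach one. A shared mobile element covers only its own stretch.

Third, depth reflects both a molecule's abundance and the amount of sequencing. Dividing cancels the latter, giving R = median plasmid depth / median chromosomal depth. High B with carrier-like R indicates presence, while a tiny R could mean contamination or rare carrier cells. This argument supplies no tested cutoffs, so obtain them from known carriers and negative controls.

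Fourth, reads that one procedure discarded may assemble under another. Run plasmidSPAdes and search again, especially after positive mapping or without a close reference. Because it selects by coverage, it misses plasmids that resemble the chromosome in depth, and failure settles nothing.

Fifth, remaining doubt requires moving upstream again, to PCR on the sequenced extract.

Finally, a conclusion reaches only as far back as the stage examined. Contigs justify "not detected in the assembly". Sufficiently deep reads without plasmid-specific coverage justify "not detected in the reads", leaving open loss during growth, extraction or library preparation.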